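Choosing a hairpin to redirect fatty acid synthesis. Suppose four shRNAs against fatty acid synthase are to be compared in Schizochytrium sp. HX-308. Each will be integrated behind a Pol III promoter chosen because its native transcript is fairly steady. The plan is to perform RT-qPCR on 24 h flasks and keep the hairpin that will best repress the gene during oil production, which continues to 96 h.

The comparison must extend to 96 h. In this strain, reporter knockdown is weaker at 60 and 96 h than at 24 h across several promoters, so a steady promoter is no guarantee. That finding appears to rest on one hairpin, and some endogenous genes are strongly silenced at 60 h. Each candidate therefore needs its own time course.

Sample three independent transformants per hairpin at 24, 60 and 96 h. Normalize synthase mRNA to a reference gene that is stable across growth phases, divide by the corresponding value for an equally old culture without shRNA, and subtract from one. Where this knockdown holds, the early figure is usable. Where it changes, use the late figure.

If a loss is large enough to matter, introduce Schizosaccharomyces pombe RNA-dependent RNA polymerase alongside the hairpin. It steadies reporter silencing in HX-308, improving 96 h knockdown by roughly 20%. Its effects on endogenous targets, growth and titer are unestablished, so monitor all three. Keep the hairpin that represses best late in production.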